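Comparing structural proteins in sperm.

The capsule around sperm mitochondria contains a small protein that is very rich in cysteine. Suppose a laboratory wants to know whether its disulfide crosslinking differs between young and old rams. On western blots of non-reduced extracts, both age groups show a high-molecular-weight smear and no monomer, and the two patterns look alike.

Matching smears cannot establish equal crosslinking, because one disulfide is enough to keep a subunit oligomeric. Partial reduction should release weakly linked subunits first. Block thiols with N-ethylmaleimide at lysis, then heat matched aliquots identically in SDS buffer with 0, 1, 4, 10 and 30% β-mercaptoethanol. Even 4% may reduce such proteins incompletely. These doses are provisional, so verify that monomer rises along the series. Compare oligomer/(monomer + dimer + oligomer) where the young rams show both monomer and oligomer, and repeat with other animals. This measures resistance to reduction, which reflects crosslinking indirectly.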